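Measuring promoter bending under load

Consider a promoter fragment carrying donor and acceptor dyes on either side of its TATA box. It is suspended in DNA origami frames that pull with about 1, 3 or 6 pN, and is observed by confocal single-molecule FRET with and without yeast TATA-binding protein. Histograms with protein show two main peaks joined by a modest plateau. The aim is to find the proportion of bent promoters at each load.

Assign the plateau before counting it. Protein and origami together can produce intermediate signal that neither gives separately. Such signal can be reproducible and survive dual-channel burst selection. Its cause is unknown, so each construct needs its own controls.

The decisive sample is the identical labelled promoter with protein but no frame, measured under matched conditions. Together with its protein-free counterpart, it also locates the bent and unbent peaks. Add a frame with its spring cut to distinguish the carrier from tension.

A plateau that the duplex lacks, but that persists on frames regardless of force, sequence or protein, is treated as carrier background. Describe protein-free data with one Gaussian and the rest with three, giving the middle one a constant area taken from well-resolved, normalised histograms. Then calculate f = A_bent/(A_bent + A_unbent).

Counting a background share m as bent adds m(1 − f), which matters most at high load and flattens the force curve. Examine residuals, try other plausible areas and report the component. A plateau that also occurs without the frame, or tracks force or added factors, must be investigated rather than fixed.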